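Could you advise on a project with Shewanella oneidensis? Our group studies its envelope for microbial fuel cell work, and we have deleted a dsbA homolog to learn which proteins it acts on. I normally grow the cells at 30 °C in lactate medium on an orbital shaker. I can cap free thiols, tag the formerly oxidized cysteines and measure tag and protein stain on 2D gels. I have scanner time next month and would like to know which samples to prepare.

Grow the parent and the deletion in completely filled, tightly closed screw-cap tubes, in addition to your shaken pair. This choice matters most because air appears able to supply disulfides to some DsbA substrates when the enzyme is missing. Two equally aerated cultures can then give similar signals for a protein that the enzyme normally handles.

Begin with a growth pilot. Shewanella needs an electron acceptor to keep growing on lactate once oxygen runs low, so include fumarate in the medium for all four cultures. Use a small inoculum, so that little of the harvested protein dates from aerobic growth. Read density from extra tubes and never reopen the ones intended for analysis.

For the real experiment, prepare independent replicates and take them at OD600 0.4, or earlier if the pilot shows a plateau approaching. Have 200 µL of ice-cold 100% (w/v) TCA waiting, and add 1.8 mL of culture the moment you break the seal. Allow at least 20 minutes on ice before capping thiols, reducing, tagging and running the gels.

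Adjust both scans against several plentiful cytoplasmic proteins that the deletion leaves unchanged. Avoid using the summed tag signal, which falls when substrates lose their disulfides. Express each spot as tag over stain. Then divide sealed parent by sealed mutant, and shaken parent by shaken mutant. Keeping those comparisons apart is essential because fumarate respiration changes the proteome. Pursue spots that repeatedly differ at least 1.5-fold, favoring exported proteins with conserved cysteine pairs, and note any that disappear, possibly through degradation.

I am extrapolating from modest evidence in E. coli. Test the idea on a disulfide-containing envelope protein, which should keep its tag in the parent and lose the most in the sealed mutant. Describe any hit seen only in tubes as dependent under oxygen limitation, since it may manage without the enzyme in air.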